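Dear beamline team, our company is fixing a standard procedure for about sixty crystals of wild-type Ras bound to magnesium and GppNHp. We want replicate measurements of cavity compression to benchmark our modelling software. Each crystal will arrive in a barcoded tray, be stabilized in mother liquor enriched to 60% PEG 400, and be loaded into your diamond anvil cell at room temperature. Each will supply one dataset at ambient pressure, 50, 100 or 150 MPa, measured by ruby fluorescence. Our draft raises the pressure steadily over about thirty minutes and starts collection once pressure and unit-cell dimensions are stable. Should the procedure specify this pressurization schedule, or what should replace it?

A smaller cavity in your refined structures should mean elastic compression, so it matters what else could shrink it. Dehydration is an obvious candidate, since 60% PEG 400 can draw water from a lattice. However, every crystal receives the same stabilization and goes into the same cell, including those measured at ambient pressure, so that effect belongs to your common baseline. The medium should also remain fluid and hydrostatic throughout this range.

A second candidate is a conformational change that depends on pressure history. Ras with GppNHp exchanges between switch-region states, and pressure can shift their populations. An abrupt lattice transition could justify intermediate holds, but 150 MPa is modest for a protein crystal, and nothing you describe points to one. Local exchange at room temperature should be much faster than your ramp, which is at most about 5 MPa per minute. Waiting for stable pressure and cell dimensions covers gasket creep and slower lattice relaxation. With one dataset per crystal, neither radiation damage nor pressure cycling carries over between points.

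That leaves an error in the pressure itself. The ruby line moves only about 0.018 nm per 50 MPa, while one degree of warming mimics roughly 20 MPa. About fifteen crystals per pressure will average down random scatter, but will not remove a consistent thermal offset. Such an offset could bias your benchmark even when the reading looks perfectly stable, whatever ramp you use.

Specify the schedule as drafted, with a steady thirty-minute rise and collection once pressure and unit-cell dimensions are stable. I am fairly confident that it is adequate up to 150 MPa. As the one precaution, require each ruby reading to be temperature-corrected against an ambient-pressure reference.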